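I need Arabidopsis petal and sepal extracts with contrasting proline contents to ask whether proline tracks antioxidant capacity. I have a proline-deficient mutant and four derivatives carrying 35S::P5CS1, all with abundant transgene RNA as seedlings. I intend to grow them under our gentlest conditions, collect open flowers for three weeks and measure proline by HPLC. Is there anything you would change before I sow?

Change the watering. Seedling expression of 35S-driven P5CS can disappear around flowering, so gentle conditions may erase your contrast, and rejecting silent lines could eliminate all four.

From first flowering until collection ends, give 100 mM NaCl twice weekly, which can restore floral proline. Include wild type and the untransformed mutant, with unsalted sets of everything, since salt also stimulates native proline synthesis and can alter antioxidants. Support is limited to one group's work, so confirm in three or more samples of your tissues that salted transgenics clearly surpass salted mutants and approach unstressed wild type.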